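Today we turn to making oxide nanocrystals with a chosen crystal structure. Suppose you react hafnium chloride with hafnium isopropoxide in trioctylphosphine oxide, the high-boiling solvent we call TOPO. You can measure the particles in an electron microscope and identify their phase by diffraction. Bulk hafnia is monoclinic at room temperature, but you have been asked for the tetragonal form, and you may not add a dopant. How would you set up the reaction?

The usual approach is to mix everything at low temperature and heat gradually to 340 °C, and it gives you the wrong phase. You get monoclinic rods. We think they nucleate on the way up, above about 200 °C, under conditions that favor lengthwise growth.

So change the order. Heat the solvent first, and only then introduce the solids. This bypasses the cooler range and produces small, rounded crystals, whose surface energy is believed to stabilize the tetragonal form. The difference is reproducible at the scale I am giving you, although the explanation remains an inference.

Begin in the glovebox by combining 2 mmol of hafnium chloride, or 0.64 grams, with 2 mmol of the isopropoxide, or 0.95 grams as its isopropanol adduct. Close them in a glass vessel that fits your flask.

Next, take 10 grams of degassed TOPO to between 340 and 390 °C under argon in a 100 mL three-neck flask. You might fear that extra heat would spoil the phase, but at 390 °C the dots remain tetragonal and come out a little smaller. Do not swap in triphenylphosphine oxide, which gives monoclinic prisms either way.

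Now stir vigorously and pour in all the powder against a stream of argon. Use a shield and vent to the hood, because corrosive, flammable vapors can appear suddenly. Maintain the temperature for two hours initially, and let aliquots guide later runs. Cool to about 80 °C and wash with acetone.

Finally, use X-ray or wide-area electron diffraction, remembering that cubic and tetragonal patterns look very similar at these sizes. Measure a few hundred particles with a weak electron beam, since a strong one can convert them to monoclinic. Length divided by width should be near 1.3. If it reaches 2, check how hot the solvent really was during addition.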